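Antibody blots are supposed to show what fraction of the enzyme PTEN is oxidized. After S-nitrosocysteine treatment, however, a common antibody barely sees the oxidized protein, probably because its recognition site is obscured. Every repeat underestimates oxidation. Unequal detection of different forms creates a bias that averaging cannot remove.

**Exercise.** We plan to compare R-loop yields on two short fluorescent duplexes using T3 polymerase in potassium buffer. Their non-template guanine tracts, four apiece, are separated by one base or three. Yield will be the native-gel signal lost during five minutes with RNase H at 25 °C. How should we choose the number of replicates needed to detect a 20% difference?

**Solution.** Here too, structurally different targets face a single detector, which may shortchange one every time. RNase H replaces the antibody, and the elusive form is an R-loop containing a short-looped G-quadruplex. These can partly resist mild digestion after T7 transcription, so the one-base construct could read falsely low. For T3 this is a suspicion, and even existing findings conflict. Test it by sampling digests over time at 25 and 37 °C.

Begin with a pilot that identifies the bands. Look for two, both above a quadruplex-only DNA marker and both absent when 1 mM ITP plus 4 mM GMP replaces GTP. Only the slower should be lost with 7-deaza-GTP plus GMP. Then calculate their summed fraction of the undigested lane, and use that measurement's variance to set the replicate number.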